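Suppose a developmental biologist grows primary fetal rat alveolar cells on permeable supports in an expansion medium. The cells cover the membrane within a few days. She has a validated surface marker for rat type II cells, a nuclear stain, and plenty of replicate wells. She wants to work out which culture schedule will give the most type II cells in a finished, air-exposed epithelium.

A count from wells lifted at confluence could understate what her cells can yield. Coverage shows that the membrane is occupied, but the mixture of cells may still be changing.

Let N be the type II cells per area at confluence, and let s and a be their average net daily gains when submerged and in air. Over an accumulation period of T days, with the first t spent submerged, a simple approximation is:

Final density = N + st + a(T − t).

Lifting immediately gives N + aT, so waiting adds (s − a)t. Waiting therefore pays for as long as s exceeds a. Once the count plateaus, air can take over to mature junctions and surfactant production.

For human fetal cells in small-molecule medium, this means 7–14 days submerged from seeding, then 7–14 in air. That schedule is lightly supported and may not hold in rats. She should count submerged wells on days 3, 7, 14, and 21, both per area and as 100 × marker-positive cells / nuclei. She should then lift at the plateau and compare with equally old wells lifted early or never.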